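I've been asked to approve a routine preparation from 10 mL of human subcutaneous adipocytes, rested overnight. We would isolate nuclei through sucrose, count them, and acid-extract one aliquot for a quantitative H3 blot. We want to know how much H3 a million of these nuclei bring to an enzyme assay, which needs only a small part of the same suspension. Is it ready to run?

I pause at any purification placed ahead of a measurement, because whatever it discards goes uncounted. That matters when the result must describe the starting material, or when every microgram is needed. With adipocytes, isolating nuclei can leave only a third to a half of the protein obtainable, so for histone yield I would homogenize whole cells in 0.33 M sulfuric acid and remove the oil afterwards.

Our number, though, describes the isolated nuclei themselves. Anything lost beforehand is equally missing from the blotted aliquot and from the assay, so the figure remains correct. I'll approve it as written: isolate the nuclei, count them and extract the aliquot.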